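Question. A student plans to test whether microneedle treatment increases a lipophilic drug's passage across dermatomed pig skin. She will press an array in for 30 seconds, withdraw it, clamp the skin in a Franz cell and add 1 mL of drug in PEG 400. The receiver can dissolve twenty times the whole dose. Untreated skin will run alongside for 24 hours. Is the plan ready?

Model answer. Receiver saturation is the obvious worry, but twentyfold capacity ensures sink conditions.

Adding liquid after placing a device also raises the question of displacement. This matters when a weakly held part must remain attached during the measurement. Hydrogel needles beneath a liquid reservoir, for example, can come out from under a loose weight before swelling and deliver nothing, which is why they need a clamped grid over a spacer.

Her array, however, is gone before the liquid arrives. She is measuring passage through the skin it leaves behind, so there is nothing to hold in. She should fill and seal the donors, sample as planned, and compare treated with untreated skin.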